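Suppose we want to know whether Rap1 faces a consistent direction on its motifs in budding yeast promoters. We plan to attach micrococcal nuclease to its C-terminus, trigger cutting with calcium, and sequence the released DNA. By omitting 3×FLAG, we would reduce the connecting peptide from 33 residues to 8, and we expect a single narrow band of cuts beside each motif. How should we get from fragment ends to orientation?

Each fragment end records a cut, made either by nuclease tethered at a site or by background digestion. Collect fragments after about 30 seconds in 2 mM calcium at 30°C, when peaks are reproducible and have strong motifs. Later peaks with poor motifs need separate validation.

Counts grow with sequencing depth. For c(x) ends at base x, genome size G and N mapped fragments, define n(x) = c(x) × G/N. Assuming that free nuclear nuclease approximates the background, the factor's contribution is

S(x) = n_fusion(x) − n_free(x).

Oppositely directed motifs would cancel any asymmetry, so align strong matches (p < 0.001) by strand before averaging S across 100 bp. One dominant flank then reveals orientation. Equal flanks leave it open, because an oriented protein can cut on both sides.

The proposed deletion adds another assumption, that a shorter tether narrows S. That assumption fails in practice: eight residues give essentially the same profile or no cleavage. C-terminally tagged Rap1 cuts on both flanks and inside its motif, and does so only with the long linker.

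We should therefore retain all 33 residues and try an N-terminal fusion for orientation, accepting that it too may cut symmetrically.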